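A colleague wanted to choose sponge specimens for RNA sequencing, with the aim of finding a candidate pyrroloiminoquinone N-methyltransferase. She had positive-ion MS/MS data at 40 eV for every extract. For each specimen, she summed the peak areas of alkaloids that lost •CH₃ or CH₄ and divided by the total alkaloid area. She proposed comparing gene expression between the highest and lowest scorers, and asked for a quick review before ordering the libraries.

The ranking should be rebuilt before anything is sequenced. Both losses also arise from methyl-free pyrroloiminoquinones, probably through core rearrangement. A sponge rich in unmethylated makaluvamine I could therefore top her list, and the expression comparison would have little to do with methylation. No established intensity cutoff would repair the score.

She can reuse her spectra. After correcting mass bias, she should group the features by structural class and compare each with its unmethylated parent. A putative N-methyl call needs an additional CH₂ (14.0157 Da) in the precursor formula and in fragments that keep the core, or a matching reference spectrum. She should allow for O-methyl, S-methyl and side-chain carbon. Features whose evidence supports a methyl-free structure count as putatively unmethylated, even if they lose methyl.

She can then divide the putative N-methyl area by the total assigned area, reporting the unassigned area alongside it. Specimens dominated by unassigned features make poor choices for either group. Because the assignments are provisional, she should first verify them with makaluvamine A and I standards.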